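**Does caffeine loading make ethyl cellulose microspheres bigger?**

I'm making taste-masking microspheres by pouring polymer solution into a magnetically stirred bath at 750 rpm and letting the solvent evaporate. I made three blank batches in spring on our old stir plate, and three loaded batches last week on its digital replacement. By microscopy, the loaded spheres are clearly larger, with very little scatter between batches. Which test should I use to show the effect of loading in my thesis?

**Best answer**

No test can isolate loading from those six batches, because you replaced the stirrer when you added the caffeine. Your bar creates the droplets, and two plates reading 750 rpm need not agitate the liquid equally. A change of model can by itself alter mean diameter by something like a third. Your low scatter only shows that each setup is repeatable.

Make three fresh blank batches on the digital plate, using the same vessel and bar as for the loaded ones, and size at least 200 spheres. Then run a t-test on the log batch means, blank against loaded, using only that plate. Keep the blank as your reference whenever equipment changes.

If the old plate still works, you can also make loaded batches there and fit log(mean diameter) = loading + stirrer + interaction to see whether the effect holds on both.

Don't skip this because the speed error needed looks unrealistic, and don't just subtract a third. That figure rests on little evidence, and your offset could go either way. For now, write that loading and stirrer both changed.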